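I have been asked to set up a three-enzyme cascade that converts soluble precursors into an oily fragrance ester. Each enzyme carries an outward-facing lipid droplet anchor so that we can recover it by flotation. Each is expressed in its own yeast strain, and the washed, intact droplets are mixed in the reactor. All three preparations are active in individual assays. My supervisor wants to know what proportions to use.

I will dose the three preparations by measured activity, starting with equal units under the reactor's buffer and temperature conditions. The volume of each is the number of units wanted divided by its units per milliliter.

Does using three anchored enzymes call for extra screening? It would if one cell had to fit them all onto its droplets. There, proteins appear to compete for surface, and several fusions can yield less than the best one alone. That outcome varies among labs and needs checking against the best single fusion whenever anchors are coexpressed. My enzymes load onto separate droplets in separate strains, though, and I measure their activity after loading. They never contend for the same space, so all three can keep their anchors.

I will run a time course, measuring the ester and both intermediates, with droplets from an empty-vector strain as the blank. If an intermediate accumulates, I will add more of the preparation that consumes it. Then I will float the droplets off and check how much activity remains for reuse.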